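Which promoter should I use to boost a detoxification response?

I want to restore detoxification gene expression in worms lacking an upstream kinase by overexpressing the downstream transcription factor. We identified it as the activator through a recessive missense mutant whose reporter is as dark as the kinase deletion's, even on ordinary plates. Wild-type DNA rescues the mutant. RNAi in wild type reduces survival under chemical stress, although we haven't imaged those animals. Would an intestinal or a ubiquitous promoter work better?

**Best answer:** Your only expression evidence for an activator comes from a missense mutant that looks just like the kinase deletion. That also fits a factor that represses until the kinase switches it, with your allele stuck repressing. Such an allele can be recessive and rescuable, and RNAi would still hurt survival by preventing induction. If so, overexpression without the kinase would just supply more repressor under either promoter.

Do these tests before cloning, starting with the first, which tells you most for the effort.

1. Put the missense mutant and wild type on RNAi against the factor and on empty vector. Image them, and assay survival separately. A brighter mutant means its protein was keeping the reporter off. Expect survival to improve only toward that of a null. Trust an unchanged result only after verifying knockdown.

2. Get nulls, ideally two independent ones. If RNAi brightens the mutant, you can mutagenize it, pick bright descendants and look for stop codons within the gene.

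3. Calling your allele m, compare m/m, m/+, m/null, null/+ and null/null against wild type. If m/m and m/null are both worse than null/null, the protein does harm, however normal m/+ appears.

4. Measure several native detoxification transcripts in nulls and wild type, with and without the chemical. Failed induction shows a positive role. Normal resting levels do not rule out repression, which background signaling may relieve.

5. Cross a null into the kinase deletion. Restored basal expression shows repression in the absence of signaling and, with failed induction, supports a switch. Expect the double to match the factor null. Weaker recovery suggests additional kinase outputs. Check that adding back the wild-type factor darkens it again.

If it is a switch, removing it should raise basal expression in your kinase mutant, though induction will remain absent. If m is never worse than the null and effective RNAi does not revert it, loss of function stands. This warning rests on one gene, so let your own results decide.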